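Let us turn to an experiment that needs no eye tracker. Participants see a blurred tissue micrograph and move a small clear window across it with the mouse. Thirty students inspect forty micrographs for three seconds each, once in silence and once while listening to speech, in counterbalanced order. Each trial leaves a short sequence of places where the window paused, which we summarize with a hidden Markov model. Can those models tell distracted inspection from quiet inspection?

The fitting algorithm climbs from a random starting point to a nearby optimum, and a few pauses leave it many optima to settle in. Your seed therefore helps determine your features. It can determine your conclusion as well, even with forty micrographs in the average. A permutation test takes those features as given, so it says nothing about the fits you might have obtained.

Begin, then, by declaring no fewer than ten seeds. Rebuild every model under each one, with a fixed number of consistently ordered states.

Next, cross-validate a classifier for each micrograph under each seed, holding out a student's two trials together. Use one principal component unless nested cross-validation supports more. Scaling, components and classifier all come from the training students, and both conditions share one scaling.

Now build the null distribution. Our design is paired, so randomly swap or keep each student's two labels across all their micrographs, and cross-validate again. Do that about 2,000 times. You should see coin-toss accuracy on average. Anything much better sends you looking for leakage.

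Then show your reader everything: each seed's mean, median, shuffled baseline and p-value. Judge medians against shuffled medians. When seeds disagree about significance, the result is fragile, and when they agree, you still haven't replicated it.

If you want a single test, a sensible but untested option is to average over micrographs and seeds, using the same swaps throughout. Count the shuffled averages that reach the real one, add one, and divide by the number of shuffles plus one. Keep adding seeds until their standard deviation, divided by the square root of their number, is small beside your advantage over chance.

Finally, compare pause counts and durations, which may catch what the classifier misses. Experience with this instability comes from limited eye-tracking work, so let your own seeds show how large it is for mouse movements.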